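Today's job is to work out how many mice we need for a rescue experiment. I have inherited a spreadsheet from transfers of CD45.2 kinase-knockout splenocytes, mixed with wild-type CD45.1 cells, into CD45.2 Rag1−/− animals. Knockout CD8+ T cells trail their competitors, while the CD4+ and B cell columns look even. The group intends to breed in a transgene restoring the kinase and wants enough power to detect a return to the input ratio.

Before calculating power, I need to know how much there is to rescue. Even normal CD45.2 CD8+ cells can finish two- to tenfold behind CD45.1 cells in this setup, with no gap in CD4+ or B cells. A perfect rescue might never reach the input ratio, and the kinase might account for none of this spreadsheet's deficit.

I cannot borrow a correction, since the skew varies and the evidence for it is sparse. Before any breeding, I will request side-by-side transfers of knockout and wild-type littermate cells, each against the same CD45.1 suspension. Recipients, sex, dose and endpoint must agree.

For each animal's CD8+ cells, I will compute L = log2(final ratio/starting ratio), with CD45.2 in each ratio's numerator. The rescuable gap is D = mean L(littermate) − mean L(knockout), estimated within experiments with a confidence interval.

If D is convincingly positive, I need roughly 16 × (s/D)² mice per group for 80% power at the 5% level, where s is the within-group standard deviation of L. Success will mean reaching the concurrent littermate baseline.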